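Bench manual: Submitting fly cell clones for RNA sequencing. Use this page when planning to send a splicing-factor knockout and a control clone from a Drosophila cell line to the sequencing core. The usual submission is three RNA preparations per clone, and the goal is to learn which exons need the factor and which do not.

1. Blot both clones against parental lysate dilutions. Control clones of human BCBL-1 cells run low on viral ORF57; in flies, a shortfall is just a hunch, but cheap to check.
2. Compare 100 × inclusion/(inclusion + exclusion) in all three, since matching clones can both differ from their parent.
3. Follow up crucial negatives. With a low control and only the parent differing, bet on dosage and try graded rescue. Otherwise, your first shot is acute parental depletion, looking for compensation.
4. Submit parental RNA with the clones as your baseline.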